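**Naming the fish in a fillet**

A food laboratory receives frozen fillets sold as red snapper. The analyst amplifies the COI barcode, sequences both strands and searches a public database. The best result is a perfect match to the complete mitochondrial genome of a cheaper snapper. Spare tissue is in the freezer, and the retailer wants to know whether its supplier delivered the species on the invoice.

Before reporting a substitution, establish that the matching record deserves its name. A mitogenome can come from a misidentified fish or contain a wrongly assembled region. It will still give a perfect match, and if the true species has no correctly named record, nothing in the results will compete with it.

1. List the species that could plausibly be sold as this product, with their synonyms. Mark those without COI references.
2. Collect several independent sequences per species, favouring whole fish identified by morphology and kept as vouchers. Sequence authenticated material to fill gaps.
3. Cut all records, including mitogenomes, to the amplified region. Align them with the fillet sequences and build a maximum-likelihood tree with bootstrap support.
4. Find the top hit on the tree. This is the decisive check: it should cluster with independently identified fish of the same name. If the fillets match it perfectly but are distant from its namesakes, suspect the record.
5. Set aside references that join another species or lie far outside their own, pending verification.
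6. Calculate distances among verified records as differing sites divided by compared sites. Place the cutoff in the gap between within-species and between-species values, then match the fillets again.
7. Confirm with a second marker that draws on different records, and with any diagnostic features left on the fish. Before routine use, test the reference set on known fish that were left out of it.

Report a substitution when the evidence agrees on a species other than the one invoiced. Otherwise, give a provisional result and retain the tissue. An outlying record may represent a real lineage, so exclusion does not prove it wrong. Hybrids and species that share mitochondria can be resolved only with nuclear markers.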